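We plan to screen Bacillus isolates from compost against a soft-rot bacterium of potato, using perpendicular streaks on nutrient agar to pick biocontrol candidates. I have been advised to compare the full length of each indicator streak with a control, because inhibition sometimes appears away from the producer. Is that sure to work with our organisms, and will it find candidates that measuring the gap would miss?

It will pick up visible inhibition wherever it lies along the streak, but it is not sure to add candidates. Klebsiella pneumoniae on ISP7 grows close to some Streptomyces isolates yet is inhibited farther away. That is established for one reference strain against cave isolates, so for your pairing, neither expect it nor exclude it.

The scoring follows from how a streak forms.

1. Products diffuse from the producer, so each distance x experiences different conditions.
2. Call growth there T(x), and growth at the same position on a matching plate with an inactive isolate C(x). With equal inocula, inhibition means that T(x) is clearly below C(x).
3. The gap measures only the bare stretch starting at x = 0.
4. A zero gap therefore says nothing about larger x, and the comparison must cover every position.
5. Swabbing faults follow the stroke or fail to recur, so replicates swabbed in both directions resolve doubtful patches.

Run your screen with a nutrient agar control and a standardized inoculum, record the limits of absent or impaired growth, and advance isolates that inhibit at any distance.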